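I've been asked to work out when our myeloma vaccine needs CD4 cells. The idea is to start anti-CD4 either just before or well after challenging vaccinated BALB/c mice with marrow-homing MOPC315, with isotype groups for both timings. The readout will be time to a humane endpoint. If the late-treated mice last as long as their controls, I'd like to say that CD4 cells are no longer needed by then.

Above all, I need to add unvaccinated, challenged mice on anti-CD4 and on isotype, run together at each timing. Anti-CD4 appears to hold this line back in vaccinated BALB/c mice. A mouse could lose days because its protective cells are gone and regain them because the antibody restrains the tumor, leaving my survival curves on top of each other. The isotype can't reproduce anything that follows from binding CD4.

I'll follow tumor growth in the added groups as well as time to endpoint. Slower disease under anti-CD4 would reveal an effect able to conceal lost protection. Matching curves would still leave room for an effect that needs vaccination first.

If I see slowing, I'll try isolating T cells from vaccinated donors, sorting CD4 cells out of one share, and putting each share into its own naive recipients before challenge, with no antibody. I can't count on that working here, so it gets a small pilot. I'll keep "no longer needed" out of my report until I've excluded an offset.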